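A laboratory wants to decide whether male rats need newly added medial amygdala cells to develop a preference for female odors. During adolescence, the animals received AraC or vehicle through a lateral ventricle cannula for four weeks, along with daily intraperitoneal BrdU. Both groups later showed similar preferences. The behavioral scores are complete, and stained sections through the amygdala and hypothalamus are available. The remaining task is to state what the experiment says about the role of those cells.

The answer follows from how a count arises. Suppose a region normally gains N cells, and injections and sectioning capture a fraction f. The mean vehicle count is V = fN. Blood carries injected BrdU throughout the brain, so f is usable even laterally. With ventricular BrdU, it could approach zero there.

If AraC removes a local fraction k, and sampling is equal between groups, the treated mean is A = fN(1 − k). Dividing gives k = 1 − A/V.

Behavior tests the cells' role only if k is appreciably above zero. Yet k depends on local exposure, and ventricular AraC appears to act mainly on periventricular progenitors, even after four weeks. Similar preferences are therefore expected whether or not the amygdala cells matter.

Evidence on reach is qualitative, so calculate k for both the medial amygdala and the anteroventral periventricular nucleus. Knockdown in both makes the behavior informative about a loss of that size. Knockdown in neither calls for checking delivery and dose. Periventricular knockdown alone leaves the question unanswered, and the next step is to validate local infusion.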